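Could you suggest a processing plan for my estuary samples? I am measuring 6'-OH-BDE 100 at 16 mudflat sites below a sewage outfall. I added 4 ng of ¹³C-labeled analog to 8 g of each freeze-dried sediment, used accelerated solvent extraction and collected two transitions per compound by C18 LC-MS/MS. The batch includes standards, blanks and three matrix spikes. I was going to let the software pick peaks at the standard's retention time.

That setting could give you false negatives. Your analyte and its label both convert to an unidentified, slightly earlier-eluting OH-pentaBDE, and your extraction increases the conversion. You need to count both peaks.

1. View a matrix spike against a standard to learn how far ahead the product runs.
2. Find the pair in the labeled channel of each injection, since mud extracts shift retention, and widen the window accordingly.
3. Keep native peaks only when they match a labeled peak and have the confirmation transition. Look for product even without parent, and flag such detections.
4. Throughout the batch, divide the native parent-plus-product area by the labeled parent-plus-product area to get R.
5. Calibrate with R = a × (native/labeled concentration ratio) + b. With your 4 ng and 8 g, C = 0.5 × (R − b)/a ng/g.

Similar response for the two species is assumed rather than proven. Investigate any sample whose product share differs between channels. Publish summed-area label and spike recoveries too, as your concentrations could remain low by almost half.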